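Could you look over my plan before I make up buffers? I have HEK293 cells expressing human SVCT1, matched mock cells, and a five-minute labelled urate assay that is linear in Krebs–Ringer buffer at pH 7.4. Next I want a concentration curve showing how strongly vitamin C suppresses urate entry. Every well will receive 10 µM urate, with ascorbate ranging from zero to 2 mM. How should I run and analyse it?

Run it at pH 7.4, as you planned. A different buffer becomes useful when urate itself must reach millimolar levels for a saturation curve, because that much is hard to dissolve at neutral pH. In that case you could use pH 10 after a tracer check, since SVCT1 takes up urate about equally well there over five minutes. Your urate stays at 10 µM, however. Only ascorbate goes into the millimolar range, and it dissolves readily.

Prepare the ascorbate fresh, keep sodium constant, and check that the strongest solution is still at pH 7.4. Space the concentrations logarithmically, and add ascorbate and labelled urate together to both SVCT1 and mock wells. After five minutes, wash with ice-cold buffer, lyse the cells, and measure counts and protein.

At each concentration, subtract mock counts per milligram from SVCT1 counts per milligram, and express the difference as a percentage of the value without ascorbate. Fit percentage remaining = 100/(1 + I/IC50), where I is the ascorbate concentration. Report the IC50 with its confidence interval, the urate concentration and the pH.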